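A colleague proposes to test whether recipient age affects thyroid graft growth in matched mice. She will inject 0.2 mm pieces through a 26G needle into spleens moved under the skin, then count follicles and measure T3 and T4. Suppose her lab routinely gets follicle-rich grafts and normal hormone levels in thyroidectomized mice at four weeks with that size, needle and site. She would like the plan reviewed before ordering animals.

The detail that matters is that her exact preparation already yields plentiful follicles and normal hormones at four weeks. A reviewer would otherwise pause over 0.2 mm pieces and a 26G needle, because that combination can leave no thyroid in a mouse spleen after a month. For someone starting out, 0.7 mm pieces through 20G are the better bet.

However, the loss does not appear in every laboratory, which is why each should check its own setup. Her routine results supply that check. They cover the same fragment size, needle and site, and they extend to the time by which the grafts would have vanished. The follicles show that tissue persists, and the hormone levels agree with it.

Switching to coarser pieces would alter a working procedure and make the new data harder to compare with her existing records. She should keep tissue mass equal across ages and have the sections counted blind, as usual.

I recommend approving the plan with the 0.2 mm pieces and 26G needle unchanged.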